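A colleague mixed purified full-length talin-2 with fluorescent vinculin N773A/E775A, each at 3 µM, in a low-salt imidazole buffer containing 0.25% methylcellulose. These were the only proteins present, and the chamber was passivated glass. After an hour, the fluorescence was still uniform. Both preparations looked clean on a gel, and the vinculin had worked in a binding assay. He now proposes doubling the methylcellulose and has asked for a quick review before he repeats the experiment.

Change the vinculin before changing the crowder. N773A/E775A weakens only one of its two head–tail contacts, so it can pass a binding assay yet remain too closed to condense autoinhibited talin-2. Uniform fluorescence is the expected outcome. He should add K944Q, R945Q and K1061Q to that full-length construct, disrupting the second contact too, and repeat in the same buffer with the double mutant alongside. The isolated talin-binding D1 domain will not rescue the experiment, probably because it cannot connect talin dimers. This advice applies to low-salt, crowded mixtures without another activator.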